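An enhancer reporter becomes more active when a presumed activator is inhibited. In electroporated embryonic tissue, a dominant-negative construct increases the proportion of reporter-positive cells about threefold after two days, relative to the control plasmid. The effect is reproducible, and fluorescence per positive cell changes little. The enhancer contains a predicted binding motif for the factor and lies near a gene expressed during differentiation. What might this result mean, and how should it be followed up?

The rise may not be specific to this enhancer. Inhibiting the factor may make more cells differentiate, which fits more positive cells at unchanged brightness after two days. If the construct is a repressor fusion, even unrelated enhancers can rise this much. The factor could instead repress the enhancer, directly or through an intermediate, but a predicted motif is weak evidence.

Start by testing an active enhancer from an unrelated cell type, in the same backbone, with both plasmids. An enhancerless reporter is too quiet to substitute. Call the response specific only if its fold change clearly and reproducibly exceeds that reference's.

Also stain for progenitor and differentiation markers among electroporated cells. If the differentiated fraction grows while reporter frequency within it stays constant, a fate shift explains the result.

If the response looks specific, mutate the motif and sample at 12 to 24 hours. Direct repression predicts an early response, with the mutant having a higher baseline and responding less.

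Confirm with knockdown or CRISPR, since dominant negatives can inhibit related factors, and pursue CUT&RUN if the motif matters.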